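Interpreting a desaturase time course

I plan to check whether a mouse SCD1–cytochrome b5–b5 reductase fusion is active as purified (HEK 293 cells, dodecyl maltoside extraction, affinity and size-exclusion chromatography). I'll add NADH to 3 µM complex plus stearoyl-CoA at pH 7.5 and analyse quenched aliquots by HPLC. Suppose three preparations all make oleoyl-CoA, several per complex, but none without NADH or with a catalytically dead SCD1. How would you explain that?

The product can be traced from two inputs, electrons and acyl chains. Electrons pass from NADH to the reductase flavin, then to the b5 haem and the SCD1 diiron centre, where oxygen is reduced as the double bond forms. Some can leak to oxygen, and some complexes may have lost haem or iron during purification. Both effects lower the yield per complex, and neither creates oleoyl-CoA.

Stearoyl-CoA can enter the active site, partition into micelles or hydrolyse to free stearate. Once formed, oleoyl-CoA can remain enzyme-bound, hydrolyse or be left with precipitated protein at the quench, so the HPLC figure will tend to be an underestimate. The opposite risk is oleoyl-CoA carried in with the enzyme or substrate, or a contaminant sharing its retention time. Bound product could supply only about one per complex, and any pre-existing material would also appear without NADH. The dead SCD1 control excludes NADH-derived peaks and meaningful activity from a co-purified host desaturase. Several per complex, roughly 10 µM or more, therefore represents new product.

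Detergent raises a further question, since micelles might let the domains meet in a way that a bilayer would forbid. For that to make the activity an artefact, solubilization would have to create an electron-transfer route that does not normally operate. These proteins are natural partners, however, with their functional domains on the same face of the endoplasmic reticulum. Detergent and tethering may well change the rate, but the question concerns the purified complex, which is what the assay measures.

The best explanation is that the fusion is active as purified, carrying electrons from NADH through its reductase and b5 to SCD1 and supporting multiple turnovers. The yield is an average over all complexes, so active ones may turn over more often. An early plateau would suggest inactivation, product inhibition or reagent depletion without undermining that conclusion.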